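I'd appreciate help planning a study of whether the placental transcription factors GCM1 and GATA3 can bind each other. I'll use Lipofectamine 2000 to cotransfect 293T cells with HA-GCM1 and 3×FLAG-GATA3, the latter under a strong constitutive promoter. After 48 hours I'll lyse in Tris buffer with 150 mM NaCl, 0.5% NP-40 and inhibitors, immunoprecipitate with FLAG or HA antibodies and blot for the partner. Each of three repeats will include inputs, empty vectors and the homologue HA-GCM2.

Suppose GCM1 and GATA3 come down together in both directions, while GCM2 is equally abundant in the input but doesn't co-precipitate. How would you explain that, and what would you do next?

Reciprocal co-precipitation, with clean empty-vector controls, argues against either protein simply sticking to beads or antibody. Could high expression in 293T cells be forcing the association? It can favour weak interactions, but GCM2 is a related protein with the same tag, at the same abundance, in the same cells, and it stays behind. Indiscriminate sticking is therefore unlikely. You are also asking whether the proteins can associate, which this system is well suited to answer.

The likely explanation is that GATA3, or a complex containing it, recognizes a feature of GCM1 that GCM2 lacks. Because the homologues are most alike in their DNA-binding GCM domain, the divergent regions outside it are good first candidates.

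I would conclude that GCM1 and GATA3 associate selectively. Next, map the responsible regions with deletions and GCM1/GCM2 swaps, and test direct binding by pull-down with purified proteins. Then carry the finding into trophoblast cells such as BeWo, using endogenous co-immunoprecipitation and a GCM1-responsive reporter to learn what GATA3 does to GCM1 activity.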